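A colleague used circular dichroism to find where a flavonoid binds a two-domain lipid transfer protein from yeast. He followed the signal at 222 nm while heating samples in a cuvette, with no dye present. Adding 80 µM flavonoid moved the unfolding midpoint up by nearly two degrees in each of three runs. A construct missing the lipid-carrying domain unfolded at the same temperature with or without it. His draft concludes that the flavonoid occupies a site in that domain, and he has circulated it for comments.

The conclusion is premature. Circular dichroism avoids dye artifacts, but it still measures stability, and weak contacts spread over a hydrophobic surface can stabilize a protein. A detergent could give the same small shift and lose it with the same deletion. More runs or a dose series would not tell these explanations apart. I recommend the following work.

1. Above all, melt both constructs with 80 µM CHAPS, matching the flavonoid and staying well below the critical micelle concentration. Run vehicle, flavonoid, and a known ligand alongside it, with about 7.5 µM protein and identical buffer and solvent. DMSO absorbs strongly in the far ultraviolet, so ethanol stocks may work better.

2. Melt with flavonoid plus saturating known ligand. Further stabilization points outside that ligand's pocket without demonstrating specificity.

3. Calculate each midpoint minus its matched reference, with replicate uncertainty. If flavonoid and CHAPS behave alike across constructs, these curves cannot locate a site. Support for this comparison is limited and findings conflict, so measure the background here. Detergent may well lower this protein's midpoint.

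4. Test saturation by surface plasmon resonance, halving the concentration repeatedly from about 200 µM if the flavonoid stays dissolved. Include the known ligand as a positive control. Fit R = Rmax × C/(Kd + C), where R is response and C is concentration. The one-site ceiling is the immobilized protein response multiplied by the flavonoid-to-protein molecular weight ratio. No plateau and an Rmax above that ceiling indicate nonspecific or very weak binding.

5. Measure stoichiometry by isothermal titration calorimetry, correcting for dilution heats. A flat trace leaves weak binding possible, since a sigmoid requires protein well above Kd.

The assignment can stay if binding saturates, the stoichiometry is plausible, and the constructs agree. With a detergent-like shift and no saturation, the draft should describe a domain-dependent interaction without evidence of a specific site at the concentrations tested.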